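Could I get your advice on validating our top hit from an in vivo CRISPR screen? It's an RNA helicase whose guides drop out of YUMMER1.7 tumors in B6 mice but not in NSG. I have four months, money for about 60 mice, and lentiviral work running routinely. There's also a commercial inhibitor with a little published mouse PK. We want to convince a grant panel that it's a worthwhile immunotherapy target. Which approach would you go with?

I'd use genetic knockout with rescue and an anti-PD-1 combination, since an inhibitor with thin PK could give you an uninterpretable negative.

1. Spend six weeks making knockout pools with two independent guides, a control and a guide-resistant rescue. Confirm protein loss and normal growth in culture. Deliver Cas9 transiently if possible and match vectors, because foreign proteins can provoke rejection.
2. Implant all four lines into B6 mice, six each, at your screen's cell dose (24 mice). Use males, as the line is male-derived.
3. Compare control and one knockout in NSG, four each, to confirm immune dependence (8 mice).
4. Test control and knockout with isotype or anti-PD-1, seven each (28 mice). Give 200 µg intraperitoneally twice weekly for two weeks, starting at 50 to 100 mm³, and save tumors for CD8 staining.

If the knockouts are rejected outright, spend those last mice on CD8 depletion and rechallenge survivors instead.

Meanwhile, test the inhibitor on control and knockout cells. It only earns mice if it mimics the knockout's molecular effects at achievable exposures and does little in knockout cells. Even then, it also reaches leukocytes and could slow growth while reducing infiltration. That varies by compound and model, so propose checking that it matches the knockout on early CD45+ counts per milligram and immune dependence before combining it with anti-PD-1. A helicase-dead rescue in culture is another cheap way to show the panel whether the enzyme activity matters.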